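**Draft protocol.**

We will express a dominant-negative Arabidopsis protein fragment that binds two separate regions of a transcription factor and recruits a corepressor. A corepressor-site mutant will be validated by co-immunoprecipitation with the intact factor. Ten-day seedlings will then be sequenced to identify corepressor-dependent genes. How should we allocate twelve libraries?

**Comments.** The allocation assumes a selective mutant, but validation pools two contacts into one signal. An outcome with a backup can survive real damage. Leaves with defective cell-to-cell channels, for instance, can still be bleached by a mobile silencing RNA, probably because it has other routes.

Here, one contact could sustain the pull-down while the other is lost, as happens when Alix Bro1-V I212D binds full-length Gag. If so, your "corepressor-dependent" list could include genes responding to altered target binding, however many replicates you sequence.

1. First compare both fragments against the intact factor and versions lacking each binding region.
2. If both contacts survive, allocate four libraries each to empty vector, wild type and mutant.
3. Otherwise, find another mutant, or describe the genes only as dependent on the mutated residue.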